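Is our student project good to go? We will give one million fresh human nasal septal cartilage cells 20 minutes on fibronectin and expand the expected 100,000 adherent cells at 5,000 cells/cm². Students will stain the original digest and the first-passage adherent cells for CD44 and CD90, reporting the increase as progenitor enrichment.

Two things happen between your measurements: sorting and culture. When treatments travel together, either can take credit for the other's effect.

Here culture alone can lift both markers from a minority of cells to about 85% or more, so your students could report enrichment where none occurred. The sorting may also be far less exclusive than you expect, since about half of fresh septal cells can attach. This varies among laboratories, so have the students count their own yield.

Provide two T75s for up to 700,000 attached cells, plus flasks for unattached cells and an unsorted aliquot. Stain all three fresh and at first passage. They may well look and grow alike, and no matrix advantage over unsorted cells is established. Judge benefit by matrix in three-dimensional culture across several donors, adding collagens I and II and three-lineage differentiation for every population, because collagen results and the unattached cells' multipotency remain contested.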